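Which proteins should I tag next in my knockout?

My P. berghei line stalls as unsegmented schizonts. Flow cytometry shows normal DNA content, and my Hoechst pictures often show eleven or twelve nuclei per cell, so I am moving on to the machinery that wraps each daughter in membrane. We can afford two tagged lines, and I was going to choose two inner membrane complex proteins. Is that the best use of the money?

Best answer: Your "nuclei" were counted by Hoechst in cells that never segmented. The last nuclear division accompanies segmentation, so twelve spots could be segregated chromosome sets in roughly six nuclei. Before ordering anything, count Giemsa nuclei and Hoechst foci separately from one late culture, comparing each with controls. The stains should roughly agree in segmented controls. If your knockout has many foci but few Giemsa nuclei, spend one tag on the nuclear envelope. That pattern only suggests failed division, because Giemsa can merge neighboring nuclei, and the envelope marker would test it.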